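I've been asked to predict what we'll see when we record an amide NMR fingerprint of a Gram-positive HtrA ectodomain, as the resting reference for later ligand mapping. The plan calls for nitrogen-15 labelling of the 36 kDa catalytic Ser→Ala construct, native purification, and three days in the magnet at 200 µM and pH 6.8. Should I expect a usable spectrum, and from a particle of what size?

Three days would ordinarily raise fears of self-digestion, but this construct has no catalytic serine.

That protection, though, means that my reference comes from a different molecule than the one we care about. A local alteration can have distant effects, and we would unknowingly record them as normal.

For HtrA, Ser→Ala can turn a monomer into a mostly hexameric preparation. That's known for a single enzyme, and unexplained. If ours follows it, we'd have a particle of about 216 kDa, with most amide signals broadened away, and might wrongly decide that the resting enzyme is too big for routine NMR. Refolding to clear peptides wouldn't reassure me, since even the mutant monomer can differ as far away as the PDZ domain.

I can only get the resting size from wild type, and its relatives suggest a monomer more than a trimer. Before buying label, I'll revert the construct, confirm β-casein cleavage, and size both proteins at 10, 50 and 200 µM. Weakly active HtrAs can last through NMR, so I'll hold the wild type under acquisition conditions for three days and run a gel. If it stays whole, it becomes our reference.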